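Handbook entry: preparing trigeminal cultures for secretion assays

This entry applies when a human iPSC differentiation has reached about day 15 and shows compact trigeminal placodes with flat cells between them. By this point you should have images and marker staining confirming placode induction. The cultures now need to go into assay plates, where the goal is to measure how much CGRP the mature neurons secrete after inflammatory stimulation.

1. **Harvest the whole dish with Accutase, gently making a single-cell suspension.** This matters most, because the flat cells probably supply a fate signal. Hand-picked placodes look cleaner but lose CGRP.
2. Suspend the cells in medium containing N2, B27 without vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM), and use Matrigel-coated plates. This coating combined with forskolin reduces cell death.
3. Plate 200,000 total cells per cm². The method has had little validation, so bracket this density for each new line or plate format.
4. Maintain until at least day 55 without sorting or antimitotics, since either could deplete the supporting cells.
5. Stain mature wells for CGRP and a neuronal marker, because early CGRP does not predict final identity.
6. Run an ELISA after 24 hours of inflammatory soup, expecting roughly three to five times the vehicle value. Hold forskolin constant, as it also drives secretion.
7. Include 80 mM KCl for four hours to show that the neurons can release CGRP.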